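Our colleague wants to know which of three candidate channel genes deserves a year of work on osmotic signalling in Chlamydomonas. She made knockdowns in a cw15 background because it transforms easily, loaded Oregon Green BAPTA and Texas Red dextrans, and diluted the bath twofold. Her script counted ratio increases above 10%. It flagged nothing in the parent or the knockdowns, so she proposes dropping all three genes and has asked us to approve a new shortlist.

Most people would move on to new candidates, but a knockdown cannot remove a response that its parent never gave. These genes remain untested.

The main trouble is that cw15 is wall-deficient. Such cells can stay silent under hypo-osmotic shock even though they respond to salt more readily than walled cells do. The evidence is limited and the cause is unknown, so she should check her parent beside a walled wild type.

Twofold dilution is also too mild. She should switch rapidly from buffer to deionized water containing 50 µM CaCl₂, recording at 3-5 frames per second. Because spikes reach only about 6% with her dyes, she should divide each green/red ratio by its fitted baseline and count values above 1.03 lasting at least two consecutive frames. Unstimulated traces will show how often noise passes that test.

Half or more of the walled cells should respond. If her parent stays flat, 120 mM NaCl will test whether its dye works. If it does, she should remake the knockdowns in a walled background before ranking the genes.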